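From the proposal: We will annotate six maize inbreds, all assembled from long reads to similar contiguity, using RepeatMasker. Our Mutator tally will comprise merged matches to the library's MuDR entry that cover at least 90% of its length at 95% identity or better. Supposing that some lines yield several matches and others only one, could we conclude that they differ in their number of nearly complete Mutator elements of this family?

Review: The tally takes its superfamily name from a library entry, which made me pause. If such a name has no evidence behind it, every match repeats the same unsupported claim, however strict the cutoff. That is how Repbase's zebrafish entries can yield thousands of "Mutator" hits without a recognisable Mutator catalytic domain among the consensuses.

The trouble requires an entry whose identity is in doubt, though, and your only entry is MuDR. It is the autonomous element of the maize system for which the superfamily is named, and its transposase, MURA, is a standard against which other candidates are judged. A family with a verified transposase can be counted directly.

So yes, that result would support a difference in nearly complete MuDR copies among these assemblies, although it would not show which are active. Count the matches and report them as Mutator, as proposed.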